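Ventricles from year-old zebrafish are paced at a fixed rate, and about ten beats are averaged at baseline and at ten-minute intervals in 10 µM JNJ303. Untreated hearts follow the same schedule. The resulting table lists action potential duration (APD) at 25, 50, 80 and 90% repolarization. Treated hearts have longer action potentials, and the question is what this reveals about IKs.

The telling detail is that a mammalian blocker is being used on a fish channel. JNJ303's IC50 on zebrafish Kv7.1/KCNE1 exceeds 100 µM. Assuming simple binding, the blocked fraction is C/(C + IC50), which is below a tenth at 10 µM. The prolongation therefore probably has another source.

To locate it, write APD80 = APD25 + (APD80 − APD25). A delay in either term raises the total, so the total cannot identify a current. IKs activates slowly and contributes to phase 3, which the second term estimates. Blocking it should therefore enlarge that term and lower APD25/APD80. Calculate both for each heart and compare their changes with the untreated group.

Next, repolarization time varies roughly inversely with net outward current. Removing a given current thus costs more time when less remains. Suppress IKr with 10 µM E4031 for 30 minutes, establish a stable baseline, and add the drug with E4031 maintained. True IKs block should now give a greater percentage prolongation.

Expect JNJ303 to add its delay early, without such amplification, suggesting an unidentified target. Evidence is sparse, so inspect your confidence intervals before excluding a small late effect.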